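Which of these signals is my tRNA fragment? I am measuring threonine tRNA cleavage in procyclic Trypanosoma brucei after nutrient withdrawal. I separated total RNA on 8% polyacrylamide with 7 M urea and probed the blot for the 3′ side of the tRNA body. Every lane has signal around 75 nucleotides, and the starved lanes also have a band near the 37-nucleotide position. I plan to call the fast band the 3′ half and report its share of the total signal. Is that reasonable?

Best answer: Yes, the fast band is the fragment, and you can quantify it as planned.

Band order becomes unreliable when two nearly full-length tRNAs differ by only a few nucleotides. In your organism and gel system, threonine tRNA missing its three-nucleotide CCA tail runs slightly above the intact molecule. Anyone separating those two forms has to identify them by their 3′ ends.

Your band, however, is at about 37 nucleotides, roughly half the length of the parent. That separation is far larger than the small shift associated with tail loss. The 3′ half is known to run well below the full-length tRNA, and your probe tells you which side of the molecule it comes from. You do not need a tail assay for this assignment.

Use an unsaturated exposure, subtract local background, and calculate fragment / (fragment + full-length signal) for each lane. Draw the full-length box around the whole region near 75 nucleotides. Report the result as a share of hybridization signal, since small RNAs can transfer and bind differently.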